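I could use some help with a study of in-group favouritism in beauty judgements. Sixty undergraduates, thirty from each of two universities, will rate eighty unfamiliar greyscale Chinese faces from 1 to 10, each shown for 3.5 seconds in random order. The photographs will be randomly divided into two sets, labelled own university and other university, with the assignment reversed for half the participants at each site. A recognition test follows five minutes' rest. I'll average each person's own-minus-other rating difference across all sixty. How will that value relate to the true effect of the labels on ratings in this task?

I need to work out what separates the own and other ratings besides the label. The obvious candidate is the photographs, since two random sets of forty will not be equally attractive. If face means have a standard deviation of roughly one point, the sets could easily differ by 0.2, which is comparable to a modest label effect.

But suppose the first set is better by that amount. Fifteen people at each site see it labelled as their own, and their difference is the label effect plus 0.2. The other fifteen get the label effect minus 0.2. The set difference therefore cancels in the average, however large it is. Even if the two sites prefer different faces, the cancellation holds because the reversal happens within each site. Individual tastes leave some noise, but with no consistent direction.

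Next I wonder about the university names themselves. If one is more prestigious and lifts every face attached to it, its students will show an inflated own-minus-other difference, while students at the other site will show a correspondingly reduced one. With thirty at each, a shared prestige effect cancels too. If one university's students simply favour their own more strongly, that is real variation in the effect, and the pooled value averages over it. Random order keeps fatigue from favouring either label, and the recognition test comes too late to alter the ratings.

So I expect the average to be an unbiased estimate of the true effect of own versus other labelling in this task, in rating points and averaged over the two universities. It will differ from that effect by sampling error, with no correction needed, provided the four groups of fifteen stay balanced. If the labels do nothing, it should fall near zero.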